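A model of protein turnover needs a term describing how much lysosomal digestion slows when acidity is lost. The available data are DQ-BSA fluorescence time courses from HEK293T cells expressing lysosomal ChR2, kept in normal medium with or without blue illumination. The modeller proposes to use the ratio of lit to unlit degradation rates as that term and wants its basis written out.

The usual reasoning equates opening a proton channel with losing acid, which wrongly holds pumping constant. Write net acid gain = pumping − leak. Starting from balance, illumination gives net gain = Δpumping − Δleak.

With V-ATPase blocked, Δpumping is zero, so ChR2 alkalinises. With it active, ChR2 acidifies, plausibly because cation efflux makes Δpumping exceed Δleak. The proposed ratio therefore does not represent lost acidity.

Instead, stimulate the lysosomal chloride pump NpHR3.0 at 594 nm, confirm that lysosomal pHluorin brightens, and measure the ratio again. It will still include accompanying voltage and ion effects.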